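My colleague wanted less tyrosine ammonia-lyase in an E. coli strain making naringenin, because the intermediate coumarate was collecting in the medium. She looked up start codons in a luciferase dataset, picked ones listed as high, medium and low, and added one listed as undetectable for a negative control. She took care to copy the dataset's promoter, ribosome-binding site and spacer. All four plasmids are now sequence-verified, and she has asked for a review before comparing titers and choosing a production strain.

The cloning is sound, but the four labels describe luciferase. On the lyase gene, these codons could differ severalfold from their listed strengths and fall in another order. Copying the upstream DNA does not prevent this, probably in part because the coding region also shapes mRNA folding. Her negative control might make plenty of enzyme, so she should replace it with a deletion.

The main revision is to let the lyase construct reveal which codons work. After checking for nearby in-frame starts that could bypass the edit, she should use a primer fully degenerate at the three start positions and confirm the pool's base balance by sequencing. About 100 clones give a 99% chance of catching one of three suitable codons. She should compare naringenin, coumarate and biomass with the parent, then sequence, remake and reassay the leaders. Any claim of less lyase needs a protein measurement.

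If chromatography time is short, she can rank the standard start and its nine single-base neighbors on this gene. Whether the full pool does better remains untested.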